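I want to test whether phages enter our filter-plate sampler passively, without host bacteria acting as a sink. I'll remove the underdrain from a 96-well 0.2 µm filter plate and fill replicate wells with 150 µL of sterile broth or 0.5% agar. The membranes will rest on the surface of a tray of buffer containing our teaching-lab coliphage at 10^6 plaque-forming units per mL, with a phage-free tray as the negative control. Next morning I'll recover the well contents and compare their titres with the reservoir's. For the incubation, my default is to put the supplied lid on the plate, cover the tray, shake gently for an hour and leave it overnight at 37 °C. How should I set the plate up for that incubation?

I want phages to enter by diffusion, so I need to know whether anything else could move liquid across the membrane. A filter plate normally holds its contents under a loose lid because there is air below the membrane and surface tension stops dripping. Once the wet membrane touches buffer, that barrier disappears, and each well becomes an open tube connected to the tray.

My 150 µL stands about 5 mm high, giving roughly 50 Pa of pressure. At a plausible permeability of 10 mL per minute per square centimetre per bar, a 0.3 cm² membrane would initially pass about 1.5 µL per minute. The broth could largely drain within hours, opposing phage entry, while the agar would stay put. That alone would spoil the comparison.

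I could lower the plate until the levels match, but any excess depth would push phages in. Evaporation under the loose lid would also draw in replacement buffer, including into the agar. Would that matter? With a phage diffusion coefficient of around 5 µm² per second, overnight diffusion reaches about half a millimetre, equivalent to perhaps 15 µL of reservoir. Even modest inflow could rival that, and covering the tray only reduces evaporation.

An airtight seal over each well addresses both problems. With around 200 µL of trapped air, losing just 0.1 µL of liquid creates enough suction to support the column, and evaporation stops once the headspace saturates. Diffusion is unaffected. The seal also resists pumping by gentle shaking, and broth solutes cross these pores too freely to sustain osmotic flow.

Trapped air does respond to temperature, though. Warming from room temperature to 37 °C could expel 10–20 µL, and cooling could suck in a similar volume of phage suspension. The temperature therefore has to stay steady while the membranes touch the buffer.

I'll replace the lid with non-breathable adhesive foil, pressed firmly around every well, and keep the covered trays, gentle shaking and overnight incubation for both phage and control plates. I'll bring the filled plates and buffer to 37 °C before sealing and making contact, and next morning I'll lift the plates off the buffer while they are still warm and sealed.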